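A protein chemist would naturally assume that two neighbouring cysteines will bond when given peroxide. Exposed pairs do, but pairs buried in a folded protein can stay mostly unbonded for days, probably because the oxidant cannot get in.

An immunologist might likewise assume that fading antibody staining means less protein. Yet cultured T cells can accumulate the receptor TIM-3 while their surface staining falls, because they hold much of it internally. Both readers risk mistaking the reach of a reagent for a property of its target.

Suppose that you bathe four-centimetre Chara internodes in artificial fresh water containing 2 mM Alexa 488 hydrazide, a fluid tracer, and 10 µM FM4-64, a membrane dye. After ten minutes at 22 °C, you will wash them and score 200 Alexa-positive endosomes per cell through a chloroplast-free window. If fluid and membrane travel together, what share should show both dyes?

Here too, reagents must pass through something before they act, and wherever they fall short, signal will be missing.

| Case | Agent | Obstacle | Tempting conclusion |
|---|---|---|---|
| Protein | Peroxide | Probably the fold | The pair cannot bond |
| T cell | Antibody | Cell membrane | Expression has fallen |
| Chara | Two dyes | Probably the wall | The tracers are sorted apart |

Vesicles that bud before both dyes are plentiful at the membrane will appear single-labelled, so overlap should err low. The analogy cannot supply the size, but in Chara expect only about 60%.

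The match is imperfect in a useful way. The wall seems only to delay the dyes, so you can wait for them, provided that endocytosis waits too.

To keep a brief warm pulse from imitating sorting, chill the cells for ten minutes and load both dyes together for 45 minutes on ice. Wash cold, check that no cytoplasmic spots have formed, and chase for about 40 minutes at room temperature. On limited evidence, expect overlap above 90%. Compare warm-loaded cells at the same chase time, and report any mismatch that cold loading removes as a probable staining or detection effect.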